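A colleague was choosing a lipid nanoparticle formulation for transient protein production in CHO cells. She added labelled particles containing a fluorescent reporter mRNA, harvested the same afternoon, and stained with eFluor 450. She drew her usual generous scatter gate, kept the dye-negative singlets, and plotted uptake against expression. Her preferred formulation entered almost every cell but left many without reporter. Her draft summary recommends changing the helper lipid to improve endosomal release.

The recommendation is premature, because the silent cells may be dying. Within hours, lipid nanoparticles can produce damaged cells with reduced forward scatter, almost normal particle signal and hardly any expression. A generous gate includes them, and eFluor 450 may pass about half. That weakness is established only for HeLa cells at one dye dilution, so she needs to test it in CHO cells. A heat-killed control cannot settle it.

She should first display the particle-positive, reporter-negative events on forward versus side scatter, beside untreated cells, and gate any low-forward-scatter group separately. Next, she should stain unfixed treated cells with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer. After 15–30 minutes in the dark at room temperature, she should dilute with that buffer and acquire without washing.

Silent cells that are shifted and stained should be reported as damaged. Her summary should give frequency, uptake and expression for both populations. Poor endosomal release remains a candidate for silent cells with normal scatter and neither stain.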